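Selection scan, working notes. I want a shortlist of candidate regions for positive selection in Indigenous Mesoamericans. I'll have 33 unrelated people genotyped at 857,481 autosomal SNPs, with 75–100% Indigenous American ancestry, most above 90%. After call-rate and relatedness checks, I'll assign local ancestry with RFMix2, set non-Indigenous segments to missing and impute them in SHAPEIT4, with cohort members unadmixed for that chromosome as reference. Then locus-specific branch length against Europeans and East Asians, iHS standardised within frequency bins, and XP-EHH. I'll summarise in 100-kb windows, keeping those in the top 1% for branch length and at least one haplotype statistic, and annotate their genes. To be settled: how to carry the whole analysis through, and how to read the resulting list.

Let's start with the imputation, because copying from a few cohort members could lengthen shared haplotypes and inflate common alleles. With most people above 90% Indigenous ancestry, we're filling roughly three to seven of 66 haplotypes at a typical locus. Those copies come from the same population, so frequencies should usually move only a few percentage points. That could shuffle borderline windows, but is unlikely to manufacture strong sweeps. It would matter where masking is unusually heavy or donors very few, so we record both.

Next, drift can produce long branches and long haplotypes, and a top 1% always exists. Requiring two statistics helps, although they are correlated. That limits us to candidates, which is all we wanted.

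So we go ahead. We harmonise builds and alleles with the references, apply quality checks, phase, run RFMix2, then mask and impute. We calculate the three pairwise FST values and take our branch as half of the two Mesoamerican distances summed minus the European–East Asian distance. For iHS, we assign ancestral alleles, drop minor allele frequencies below 5%, standardise within frequency bins and use absolute scores. We normalise XP-EHH with positive values pointing to Mesoamericans, and rank windows among those with similar SNP counts. Then we intersect, merge neighbours, check that hits survive without the imputed segments, and annotate. We read the result as a reasonable shortlist of regions possibly selected since separation from East Asians, including in ancestors shared with other Indigenous Americans, with causal genes still to be established.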